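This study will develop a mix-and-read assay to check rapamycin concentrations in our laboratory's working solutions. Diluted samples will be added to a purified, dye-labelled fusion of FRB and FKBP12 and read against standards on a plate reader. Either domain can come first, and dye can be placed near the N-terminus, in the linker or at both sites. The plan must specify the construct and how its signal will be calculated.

The construct will carry one N-terminal ATTO520, then FRB, an unlabelled linker and FKBP12. Response will be calculated as fluorescence with rapamycin divided by fluorescence with solvent alone. We will check it using 0.5 nM sensor and 1 µM drug at 25 °C, in phosphate-buffered saline with Tween 20 and 1% bovine serum albumin, expecting only about 1.5-fold brightening. Samples will be read against standards in the same buffer.

Two labels might seem to promise more, since they can help antibody sensors. In this fusion, however, a second dye in the linker lowers the fold response. Putting FKBP12 first also gives less response from a single N-terminal dye.

Why should this be? The cause of the second dye's penalty is unknown. It may add quenching that binding cannot relieve, or stay bright and dilute the change. FRB probably wins because its four tryptophans, against one in FKBP12, supply more quenching to release, though the dye's position relative to the binding interface could be responsible instead. Neither explanation affects the choice, and all measurements will use the singly labelled, FRB-first protein.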